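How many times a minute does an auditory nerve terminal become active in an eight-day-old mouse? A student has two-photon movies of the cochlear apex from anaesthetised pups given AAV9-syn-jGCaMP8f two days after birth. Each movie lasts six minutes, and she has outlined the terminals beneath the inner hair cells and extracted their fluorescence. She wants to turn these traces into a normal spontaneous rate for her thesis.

Most people would count peaks and divide by six minutes. That estimates p × r, where r is the true transient rate and p is the probability of detection.

To see what controls p, suppose a resting terminal supplies N photons per sample. Photon noise is √N, so fractional noise is 1/√N. A transient of fractional height a clears a threshold of two standard deviations only if a exceeds roughly 2/√N. Quartering the brightness thus doubles the smallest detectable event. Averaging over labelled terminals leaves p in the answer.

The remedy is to raise N through adequate expression. She should measure her baseline in Snap25-GCaMP6s mice, or with NeuroD1-Cre driving GCaMP6f. There she should count ΔF/F0 peaks above twice the trace's standard deviation and wider than 200 ms at half height, then divide by duration.

Her viral rates are lower bounds and could be around ten times smaller. Evidence that expression alone explains this is thin, so she should examine rate against brightness and noise in both preparations. Even transgenic labelling does not guarantee p = 1.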